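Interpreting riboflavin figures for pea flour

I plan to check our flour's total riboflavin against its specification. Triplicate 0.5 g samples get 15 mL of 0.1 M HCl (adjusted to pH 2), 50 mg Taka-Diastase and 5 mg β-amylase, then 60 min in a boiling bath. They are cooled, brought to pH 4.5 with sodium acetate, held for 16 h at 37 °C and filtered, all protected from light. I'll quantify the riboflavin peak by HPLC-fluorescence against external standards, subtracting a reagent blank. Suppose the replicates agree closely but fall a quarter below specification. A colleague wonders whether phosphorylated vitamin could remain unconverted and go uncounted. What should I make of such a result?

My detector responds to the fluorescent flavin ring, but the column separates riboflavin from FMN and FAD, so the peak I integrate counts only free riboflavin. It represents the total only if the preparation converts both cofactors. Hot acid releases them from protein and cleaves FAD towards FMN, but removes FMN's phosphate only slowly. That last step depends on phosphatase activity in the Taka-Diastase, since β-amylase only digests starch.

Would that phosphatase still be working? I add it before an hour of boiling at pH 2, which should destroy essentially all its activity. Cooling to 37 °C at pH 4.5 gives suitable conditions, but I add no fresh enzyme, and the flour's own phosphatases have been boiled too. Much of the phosphorylated vitamin will therefore elute outside my peak.

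Could this hide enough? If the flour just met specification, only a quarter of its vitamin would need to remain phosphorylated. I don't know this flour's proportions, but FMN and FAD are major forms in plant tissue, so that is quite plausible. Every replicate would share the loss, and neither external standards nor the reagent blank would reveal it. Even a riboflavin spike could recover perfectly. Compliant flour and deficient flour could thus both give tight, low results.

I would read the result as a likely underestimate, as my colleague suspects, and would not fail the flour on it. I'd repeat the extraction, adding the enzymes after cooling and adjusting to pH 4.5, with a matching enzyme blank and an FMN spike to verify conversion. An FMN peak in the original extract that disappears as riboflavin rises would confirm the explanation. Only a shortfall that persists with good FMN conversion and recovery would show that the flour is below specification.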